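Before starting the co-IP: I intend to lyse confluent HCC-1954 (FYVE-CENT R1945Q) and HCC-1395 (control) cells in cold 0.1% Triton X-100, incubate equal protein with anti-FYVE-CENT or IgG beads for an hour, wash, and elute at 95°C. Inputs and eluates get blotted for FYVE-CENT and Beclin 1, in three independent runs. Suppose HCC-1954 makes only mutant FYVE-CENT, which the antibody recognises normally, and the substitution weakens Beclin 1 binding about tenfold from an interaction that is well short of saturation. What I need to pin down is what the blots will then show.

The Beclin 1 band in each eluate reflects how much FYVE-CENT was captured, what fraction carried Beclin 1, and how much survived washing. Well below saturation, that fraction is roughly proportional to free Beclin 1 divided by the dissociation constant. A tenfold loss of affinity should therefore give about tenfold less partner per bait, with no wild-type protein in HCC-1954 to conceal it.

These are unrelated tumour lines, so their Beclin 1 levels could differ. However, HCC-1954 would need about ten times more available Beclin 1 to erase the effect. A twofold or threefold excess is more plausible and would still leave a threefold to fivefold deficit. Conversely, if binding were unchanged, a comparably faint band would require much less Beclin 1 or captured FYVE-CENT. The planned input and bait blots would expose differences that large.

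The blot can also respond to antibody released at 95°C. Heavy chain runs at about 50–55 kDa, close to Beclin 1 at about 60 kDa, and could obscure a faint band if the secondary recognises it. The two can usually be resolved, and heavy chain would also appear in the IgG lanes while being absent from inputs, making it identifiable. If both antibodies come from the same species, a conformation-specific secondary avoids the interference.

The blots should show both proteins in both inputs, and FYVE-CENT in both specific eluates roughly in proportion to its expression. Beclin 1 should be clear in the HCC-1395 immunoprecipitate and much fainter in HCC-1954, with little or none in the IgG controls. Expect roughly a tenth as much after allowing for captured FYVE-CENT and input Beclin 1. Faster dissociation during washing could push the mutant signal down to background, so the band ratio will not be an exact measure of affinity.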